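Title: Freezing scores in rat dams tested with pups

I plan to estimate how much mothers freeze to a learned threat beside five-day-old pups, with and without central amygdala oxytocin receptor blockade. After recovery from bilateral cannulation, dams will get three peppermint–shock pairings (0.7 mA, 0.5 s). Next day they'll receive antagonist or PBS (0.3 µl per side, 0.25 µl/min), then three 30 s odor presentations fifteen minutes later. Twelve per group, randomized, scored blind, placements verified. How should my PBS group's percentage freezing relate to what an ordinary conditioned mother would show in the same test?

The comparison depends on who is in the chamber with her. A conditioned dam tested alone should freeze strongly to peppermint. Beside five-day-old pups, which cannot escape, she should instead favor active defense, such as approaching the odor source or pushing bedding over it. Oxytocin in the central amygdala can suppress freezing, so the question is whether your procedure would disturb that suppression without any antagonist.

One possibility is that the cannulae or infusion damage the nucleus. Substantial damage could weaken conditioned freezing and mimic maternal suppression. However, 0.3 µl delivered over 72 seconds is a modest infusion, and guides ending above the target should leave most of the tissue intact. Extensive bilateral injury should also be visible when you verify placements.

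Another is that handling and separation just before testing unsettle the dam and restore freezing. To change the answer, this would have to largely override her response to the litter. A few minutes of handling rarely disrupts established maternal care for long, and fifteen minutes gives a recovered, handling-habituated dam reasonable time to settle. A small shift is plausible, but a switch to sustained freezing is unlikely.

I would therefore expect your PBS dams to freeze about as little as ordinary conditioned mothers tested with pups of the same age, and far less than mothers tested alone. As a rough estimate, that means near zero to 20% of odor time, with no correction needed for the vehicle. If central amygdala oxytocin drives the suppression, the antagonist group should freeze substantially more. Score odor-directed defense and pre-odor freezing from the same videos, since active defense at odor onset will help show that the PBS dams remember the threat despite freezing little.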